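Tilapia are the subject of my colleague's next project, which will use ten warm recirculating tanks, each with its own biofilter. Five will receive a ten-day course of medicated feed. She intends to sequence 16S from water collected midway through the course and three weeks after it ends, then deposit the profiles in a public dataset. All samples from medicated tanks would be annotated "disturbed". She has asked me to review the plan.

Her annotation describes what the tanks were given, but users will read it as the state of the water. In cool, rapidly flushed carp tanks, a low-dose antibiotic shift can take two weeks to emerge and becomes hard to distinguish from controls after a week of washout. Her two dates might both miss the strongest response.

She should establish the timing in her own system by adding baseline, the last medicated day and one week afterwards, and freezing spare filters from other dates. She should sequence those three dates first. Within each, at equal read depth, she should compare treated-to-control Bray–Curtis distances with control-to-control distances. She should also follow the affected taxa, which can stay depleted after overall divergence fades. Those results will tell her which spare filters deserve sequencing.

I would approve the deposit with two separate fields, one for medication history and one for divergence from same-day controls, and with "disturbed" reserved for samples where that comparison supports it.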